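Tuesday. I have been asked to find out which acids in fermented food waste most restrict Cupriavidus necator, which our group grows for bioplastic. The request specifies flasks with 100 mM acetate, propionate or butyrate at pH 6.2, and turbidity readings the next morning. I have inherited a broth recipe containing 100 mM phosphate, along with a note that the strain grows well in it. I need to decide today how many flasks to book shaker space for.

I need more flasks than that recipe implies. The note only clears phosphate alone, and a tolerated buffer can still magnify or reverse an acid's apparent effect. I'll run every acid, and no acid, at 0, 10, 50 and 100 mM added phosphate, using three independent cultures. Then I'll divide blank-corrected turbidity by the acid-free value at the matching level. If those ratios move, I'll report them separately with final pH, because drift could also move them. Evidence across species is thin, so these flasks are my check.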